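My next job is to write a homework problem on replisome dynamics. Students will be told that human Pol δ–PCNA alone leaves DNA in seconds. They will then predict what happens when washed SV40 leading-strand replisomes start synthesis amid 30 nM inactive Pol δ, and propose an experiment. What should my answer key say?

I can't reward "synthesis stops within seconds." Alongside T-antigen, the polymerase persists for minutes, pauses included, and dead enzyme enters only after it departs. Pause-free runs even measure longer, possibly through helicase stabilization.

For the experiment, I'll require dead competitor, equally concentrated active competitor and a washed control with neither, all followed over time. One late gel would confuse eviction with blocked re-extension, whereas ordinary growth ending at the same plateau across dead-enzyme doses suggests replacement. I'll give full marks for saying that displacement requires an earlier stop than the resident makes by itself.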